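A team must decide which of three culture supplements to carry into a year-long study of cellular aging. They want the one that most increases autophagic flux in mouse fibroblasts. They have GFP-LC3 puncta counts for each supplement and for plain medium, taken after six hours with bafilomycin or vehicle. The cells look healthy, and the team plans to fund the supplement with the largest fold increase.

**Question 1. Can these counts identify the winner?**

They cannot do so yet. Bafilomycin may produce puncta unrelated to autophagy, and a supplement that aggravates this effect could rank first. Healthy appearance does not exclude that possibility.

**Question 2. What must happen before the ranking?**

Run a time course in all four media with wild-type and matched autophagy-null fibroblasts expressing the same reporter. For each, calculate Δ as mean drug count minus mean vehicle count. Lysosomal impairment with consistently positive wild-type Δ sets the shortest exposure. The onset of a null response sets the longest, unless saturation or damage comes first. Select one time that suits every medium, even though inhibition may be partial. Check that the confidence interval for null Δ there excludes effects big enough to reorder the supplements.

**Question 3. How should the team then decide?**

They should compare log2(drug mean/vehicle mean) at that time across independent experiments. They should also inspect Δ and both means, since higher baselines depress ratios, and confirm the leader using a separately calibrated inhibitor with a different mechanism.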